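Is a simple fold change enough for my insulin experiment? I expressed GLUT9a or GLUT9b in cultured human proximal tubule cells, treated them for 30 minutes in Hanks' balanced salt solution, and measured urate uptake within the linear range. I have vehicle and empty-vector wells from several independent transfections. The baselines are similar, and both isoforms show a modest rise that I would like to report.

Yes, the usual analysis fits. A modest rise deserves suspicion when insulin acts through a Xenopus oocyte's own receptor, where even a little bath potassium can suppress the response and a potassium-free assay is warranted. You used human cells, so that concern gives you no reason to change buffers. Keep the Hanks' solution, subtract the matching empty-vector uptake from each condition, and divide insulin by vehicle within each transfection. Report the ratios with confidence intervals and the underlying uptake values, counting transfections as your replicates.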